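Extracting RNA from sputum is meant to yield a clean record of a patient's gene activity. Yet bacterial DNA slips past the column that should remove it, probably inside tough cells that survive a buffer designed for human ones. Shaking with small ceramic beads first solves the problem. More generally, a treatment proven on accessible material may miss whatever is better enclosed.

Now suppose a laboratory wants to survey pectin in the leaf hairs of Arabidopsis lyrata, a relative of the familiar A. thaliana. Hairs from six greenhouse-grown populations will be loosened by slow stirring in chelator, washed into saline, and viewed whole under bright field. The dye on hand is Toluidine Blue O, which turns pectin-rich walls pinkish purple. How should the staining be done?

These specimens arrive nearly undamaged, whereas the dye's customary few minutes come from sliced tissue. Unbroken coverings can delay a reagent, so the best-protected samples seem to contain least. The hair's wall could shelter pectin much as a bacterium's shelters DNA, making a population with robust hairs look deficient.

In A. thaliana, stirred hairs should get about an hour, while those vortexed with beads stain in five minutes, probably because damage admits the dye. Unlike the sputum bacteria, then, they need not be broken. For A. lyrata the delay is only a suspicion, so test it. Mix equal volumes of suspension and 0.02% dye, keep them dark, and examine aliquots at 5, 30, 60 and 120 minutes. Adopt a time at which positives have stopped rising in all six populations. If pale hairs take up Ruthenium Red, another pectin stain, in a separate aliquot, extend the incubation instead of reporting pectin loss.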